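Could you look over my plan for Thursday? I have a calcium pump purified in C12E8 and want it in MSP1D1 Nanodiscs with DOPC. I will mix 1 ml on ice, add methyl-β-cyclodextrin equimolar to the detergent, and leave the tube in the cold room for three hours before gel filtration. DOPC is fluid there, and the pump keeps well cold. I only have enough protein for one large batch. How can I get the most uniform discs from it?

Move the assembly to 30 °C. With cyclodextrin, cold DOPC forms fewer, less uniform discs despite being fluid, probably because detergent is captured faster than lipids can rearrange. Do not count on extra hours to compensate.

Prewarm your mixture for 5 minutes, add the cyclodextrin all at once, mix immediately, and hold at 30 °C for 15 minutes. Then chill it, spin it and run the column cold.

The cold penalty is known only for empty discs, so first try a small aliquot, checking peak sharpness and the pump's activity after resolubilisation.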